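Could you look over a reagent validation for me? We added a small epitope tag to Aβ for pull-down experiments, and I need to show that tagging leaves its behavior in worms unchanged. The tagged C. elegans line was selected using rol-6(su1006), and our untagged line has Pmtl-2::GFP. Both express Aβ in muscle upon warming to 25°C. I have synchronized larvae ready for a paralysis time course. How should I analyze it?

Ordinarily you would overlay the two curves, but here a harmless tag could appear to weaken Aβ. Rolling strains, for all their abnormal movement, reach paralysis later than intestinal GFP strains with an identical construct.

First obtain an untagged wild-type Aβ Roller in the same temperature-sensitive smg-1 background. Warm it alongside your tagged Roller, find when half of each population is paralyzed, and take tagged minus untagged within each of at least three runs. Judge the tag on that difference. The marker evidence is limited, but including your GFP line will let you measure the gap between the untagged strains.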